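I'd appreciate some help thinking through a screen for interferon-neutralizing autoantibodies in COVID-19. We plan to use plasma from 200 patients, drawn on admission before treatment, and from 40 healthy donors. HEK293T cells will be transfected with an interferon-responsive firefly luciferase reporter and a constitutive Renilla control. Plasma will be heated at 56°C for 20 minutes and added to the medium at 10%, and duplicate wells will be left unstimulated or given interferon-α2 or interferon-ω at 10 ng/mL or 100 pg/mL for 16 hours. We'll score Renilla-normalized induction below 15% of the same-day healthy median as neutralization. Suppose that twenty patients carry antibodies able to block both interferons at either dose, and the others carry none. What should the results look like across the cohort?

You would expect the twenty antibody carriers to fall below the cutoff for both interferons at both doses, while everyone else responds normally.

Could something else in plasma mimic neutralization? It would have to remove more than 85% of the interferon response while sparing Renilla, at a tenfold dilution. Heating inactivates complement, sampling before treatment avoids drugs given in hospital, and normalization corrects for most general effects on viability or expression. Inflammatory mediators and the patients' own interferon may shift responses or baselines, particularly at the low dose, but are unlikely to produce such a deep block, and your unstimulated wells will reveal any raised baseline.

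The straightforward expectation therefore holds. About 20 of 200 patients, or 10%, should score as neutralizing in all four conditions, with firefly signals near their unstimulated levels and Renilla preserved. The other 180 patients and the 40 donors should scatter around the healthy median, more widely at 100 pg/mL, but remain clearly separate from the carriers.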